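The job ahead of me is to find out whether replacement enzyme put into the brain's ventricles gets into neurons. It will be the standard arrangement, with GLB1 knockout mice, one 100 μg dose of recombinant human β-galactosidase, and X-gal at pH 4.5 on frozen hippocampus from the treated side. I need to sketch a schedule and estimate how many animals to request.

Fibroblasts in a dish stain after three hours, which tempts me to finish within a day. That would be the wrong guide here. In these mice, the 3-hour and 24-hour stain lies around vessel-like structures, and hippocampal neurons are positive at 48 hours. Pale neurons on day one wouldn't mean that I had missed.

How reproducible is that? I can't tell from a time course that was pictured but never quantified. I'll request two or three extra knockouts for each of two trial harvests, at 24 and 48 hours after dosing. Their sections will share one staining session and a neuronal marker with wild-type and undosed knockout controls.

Color in the wild type alone would make me question the cannula and enzyme. Color limited to vessels on both days would make me try 72 to 96 hours first, although that is something of a gamble. Neuronal color at 24 hours would justify the shorter schedule.

I'll write the request for a 48-hour collection and hold the main cohort until the trial slides are read.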